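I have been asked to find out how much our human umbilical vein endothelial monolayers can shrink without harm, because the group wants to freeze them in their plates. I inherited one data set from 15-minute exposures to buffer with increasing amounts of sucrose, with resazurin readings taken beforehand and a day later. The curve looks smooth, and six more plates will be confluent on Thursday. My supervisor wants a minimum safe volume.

A survival curve like this reflects the solute as well as the water loss. Sucrose can hurt attached endothelium more than NaCl at equal nominal osmolality, so I cannot read the inherited curve as pure shrinkage injury. Salt alone could leave me too optimistic about sugar solutions. Labs disagree about the gap, so I need to see its size and direction in our cells.

On Thursday I will run both solutes side by side in one base buffer, from 500 to 4000 mOsm/kg in steps of 500. I will weigh per kilogram of water and use the osmometer, since concentrated sucrose exceeds its ideal osmolality. Keeping the old timing, I will divide each well's after-to-before ratio by that of identically washed isotonic controls.

Overlapping curves would point to shrinkage. If they separate, I will recheck the solutions and look for bare patches. Either way, my limit goes below the first appreciable drop in either curve. Isotonic osmolality divided by that limit gives the minimum relative osmotically active volume, which I must then confirm with our full cryoprotectant procedure.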